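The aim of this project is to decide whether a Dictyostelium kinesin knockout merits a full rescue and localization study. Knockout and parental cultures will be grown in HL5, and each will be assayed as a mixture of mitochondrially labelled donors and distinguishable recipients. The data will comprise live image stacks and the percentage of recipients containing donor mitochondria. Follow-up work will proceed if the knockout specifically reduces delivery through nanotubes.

**Background condition.** Each strain's background will be measured in 50 µM cytochalasin D. Latrunculins are unsuitable because Dictyostelium can build tubes despite F-actin disruption, perhaps using microtubules. Tubes occur in 5 µM latrunculin A and become approximately 25-fold more numerous in 10 µM latrunculin B. Induced tubes can contain mitochondria, so subtracting that condition could create or conceal a difference between strains.

**Treatments.** Both strains will receive vehicle, cytochalasin D, 10 µM latrunculin B, and the drug combination, all at 0.35% DMSO. Imaging will follow 40 minutes of exposure at 22 °C, with drugs retained throughout.

**Tube measurements.** We will acquire unfixed stacks at 0.4 µm intervals from at least ten fields per arm in each of three independent experiments, targeting 1,000 cells per strain and arm. A tube is a thin intercellular connection lying at least partly off the substrate, verified in brightfield or with freshly applied membrane stain. Tube counts and connected-cell counts will each be divided by total cells and multiplied by 100.

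**Acceptance criteria.** Parental cells must show abundant tubes in latrunculin alone, and both strains must show essentially none in either cytochalasin arm. The combination matters because untreated tubes are too rare to test suppression well. Zero counts will carry an approximate 95% upper bound of 300/N per 100 cells, assuming independence among the N cells. Persistent tubes will trigger revised dosing or timing before any subtraction.

**Primary comparison.** For each strain and experiment, we will calculate S = transfer in vehicle − transfer in cytochalasin D. The genotype effect is S(knockout) − S(parent), with a confidence interval calculated across independent experiments.

**Decision.** Follow-up requires an interval wholly below zero and movies of mitochondria passing through parental tubes. Movies are necessary because S measures all cytochalasin-sensitive transfer, including any contribution from engulfment or motility. The control rests on sparse evidence, and its effect on cargo transfer has yet to be established.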